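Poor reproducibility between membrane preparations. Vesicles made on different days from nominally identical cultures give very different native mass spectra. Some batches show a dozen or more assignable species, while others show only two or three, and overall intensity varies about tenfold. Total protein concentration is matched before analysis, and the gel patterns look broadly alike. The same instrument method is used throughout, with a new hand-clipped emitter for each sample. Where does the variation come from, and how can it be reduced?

My best bet is variation in vesicle size and residual salt, which neither protein assays nor gels reveal. Hand-clipped emitters come next, and could explain much of the intensity spread.

To separate them, spray one good and one poor batch on the same day, with three emitters each. If quality follows the batch, fix the volume, probe depth and delivered energy during sonication (or use nitrogen cavitation), spin out debris, and exchange twice into ammonium acetate. Check size by light scattering, aiming for a consistent 100 to 150 nm. Broad, adducted peaks point to salt.

If quality follows the emitter, clip under a microscope or use uniformly pulled tips, and fix their position, since aperture sets droplet size and affects charging.

Should differences persist, standardise harvest density and freeze-thaw history. Also compare with and without 5% (v/v) glycerol, which stabilises vesicles and may release more species by mild supercharging. Keep single-use aliquots of a good batch to open every session.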